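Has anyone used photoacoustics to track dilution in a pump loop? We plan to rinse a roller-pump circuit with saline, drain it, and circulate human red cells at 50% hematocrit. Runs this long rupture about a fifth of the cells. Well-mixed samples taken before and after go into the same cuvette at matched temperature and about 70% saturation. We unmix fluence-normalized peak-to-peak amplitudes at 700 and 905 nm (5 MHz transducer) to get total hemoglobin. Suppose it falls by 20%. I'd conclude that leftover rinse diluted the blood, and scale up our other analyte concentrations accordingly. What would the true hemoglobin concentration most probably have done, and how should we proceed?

I'll start with the mass balance. A 20% fall by dilution requires leftover saline equal to a quarter of the blood volume, which is a lot for a drained circuit unless the fill is very small. Rupturing cells, meanwhile, just moves hemoglobin into the surrounding fluid. A well-mixed sample still contains it, so hemolysis alone leaves total concentration essentially unchanged.

Would the photoacoustic estimate stay unchanged too? Matching temperature, saturation and cuvette removes the obvious confounders, mixing deals with settling, and normalization covers laser drift. But peak-to-peak amplitude also depends on how the absorber is packaged. Lysis turns concentrated packets of hemoglobin into a more uniform solution. That changes optical scattering and hence the light distribution inside the sample, which normalizing to incident fluence cannot correct. It also changes the thermoelastic surroundings of the hemoglobin and the spatial fluctuations that contribute sound within the transducer's band. Freed hemoglobin still absorbs, but it need not yield the same detected amplitude.

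If both wavelengths lose amplitude together, unmixing will report less total hemoglobin with an apparently sensible saturation. With a fifth of the cells ruptured, that could look just like dilution. I wouldn't assume that the two percentages correspond one for one, but lysis is known to occur here, while a large saline residue is only a supposition. Hematocrit would not settle it, since both processes lower it.

I think the true total hemoglobin most probably stayed about the same, apart from perhaps a small dilution, and that the fall is largely an effect of hemolysis on the signal. I am fairly confident of that reading, though less so of the exact mechanism. I would not scale up the other analytes from this measurement. I would measure total hemoglobin in fully lysed aliquots of the before and after samples by a standard spectrophotometric method, such as cyanmethemoglobin, and correct only for whatever dilution that ratio shows.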